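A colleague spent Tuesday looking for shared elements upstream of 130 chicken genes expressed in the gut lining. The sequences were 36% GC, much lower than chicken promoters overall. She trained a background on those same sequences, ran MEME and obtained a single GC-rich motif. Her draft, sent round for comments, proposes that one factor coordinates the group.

The one-factor conclusion is premature. Her background absorbed the promoters' AT bias, which can leave real homeodomain-type sites too unremarkable to discover. I would keep her result, rerun with all chicken promoters as the reference, and carry both sets of hits forward.

Her concern about composition belongs in the next stage. The strongest candidates will beat dinucleotide-preserving shuffles, concentrate near start sites and show greater conservation than surrounding promoter bases, allowing for the number tested. Appearing in the second run does not by itself make a motif real.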